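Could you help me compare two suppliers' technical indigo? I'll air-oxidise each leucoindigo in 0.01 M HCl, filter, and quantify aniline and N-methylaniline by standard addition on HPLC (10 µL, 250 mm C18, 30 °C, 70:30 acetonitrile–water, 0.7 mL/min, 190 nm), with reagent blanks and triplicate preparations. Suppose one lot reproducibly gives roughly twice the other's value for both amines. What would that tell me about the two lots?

I first wonder whether the acid could run out. Assuming roughly 0.1 g of indigo per 100 mL, I have 1 mmol of HCl against only about 0.01 mmol of amines at 1% content. Alkali is the real competitor, since that much leucoindigo as its disodium salt consumes about 0.8 mmol. The margin depends on your aliquot, but the amines stay over 90% protonated up to about pH 3.5, and even their neutral forms are soluble far beyond these levels. A twofold difference in recovery seems unlikely, and checking the filtrate pH is easy.

Could the detector saturate? Roughly 5 mg/L of amine gives 50 ng per injection and, after spreading on the column, a peak of around 0.1 absorbance units. That is comfortably linear, and curvature would show in the standard additions, which also correct for differences in response between the filtrates.

Provided both samples are fully dissolved and the results are expressed per mass of indigo, I would conclude that one lot really contains about twice as much aniline and N-methylaniline. That is consistent with less thorough removal of residual amines during manufacture, although it doesn't establish the cause, the overall dye purity or how each supplier's other lots compare.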